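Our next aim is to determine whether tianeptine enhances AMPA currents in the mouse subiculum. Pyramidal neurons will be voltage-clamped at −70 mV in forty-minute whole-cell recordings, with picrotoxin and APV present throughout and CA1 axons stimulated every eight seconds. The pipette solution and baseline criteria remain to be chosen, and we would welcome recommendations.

Review: Readers may ask about contamination by NMDA currents, but APV disposes of that.

Prolonged access to the cytoplasm matters more. It depletes whatever small regulators you don't supply, and depletion of an inhibitory one can pre-empt a drug that opposes it.

In neighbouring CA1, polyamine depletion can enlarge EPSCs and occlude tianeptine, which apparently unblocks calcium-permeable AMPA receptors. Should the subiculum behave similarly, you could wrongly declare it insensitive. That needs testing, particularly as the CA1 results differ between groups.

I recommend a Cs-gluconate internal with ATP, GTP and 100 µM spermine, even at your holding potential. Define stability from break-in, requiring the amplitude at 10–15 minutes to be near that of the opening 30 seconds, then apply 50 µM tianeptine for 10–20 minutes. Interleave spermine-free cells, exempt from that criterion, to learn whether omission causes an early rise and weakens the drug response here.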